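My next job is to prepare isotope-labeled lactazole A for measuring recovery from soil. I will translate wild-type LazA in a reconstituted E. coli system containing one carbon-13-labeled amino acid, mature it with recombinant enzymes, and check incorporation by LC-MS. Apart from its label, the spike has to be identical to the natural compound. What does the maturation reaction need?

I need LazB, LazC, LazD, LazE and LazF present together from the first minute, along with Streptomyces tRNA-Glu and its synthetase. Borrowing the azoles-first order from thiomuracin would waste my label, because staging LazA that way yields rings that have lost one water too many or too few. Simultaneous addition holds those below 1%.

I'll rehearse with unlabeled material for about 16 hours at 25 °C, checking the native mass and 18 Da either side. Once that matches an authentic standard, the labeled batch gets the same complete mix.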